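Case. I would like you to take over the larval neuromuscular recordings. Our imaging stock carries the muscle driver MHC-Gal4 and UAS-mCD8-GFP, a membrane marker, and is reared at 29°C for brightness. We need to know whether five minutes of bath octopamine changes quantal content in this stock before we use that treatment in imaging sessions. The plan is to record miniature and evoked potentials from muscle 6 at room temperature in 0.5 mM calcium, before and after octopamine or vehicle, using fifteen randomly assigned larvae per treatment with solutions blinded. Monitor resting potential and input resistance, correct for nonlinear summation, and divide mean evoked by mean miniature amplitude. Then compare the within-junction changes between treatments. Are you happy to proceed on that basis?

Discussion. The stock is the first thing I would question. Gal4 is more active at 29°C, and a heavy load of membrane GFP could alter the muscle, while warm rearing can itself enlarge the terminal. That would matter if we were generalising to wild type. But you want the answer for these animals, reared as they will be for imaging, and each junction supplies its own baseline.

Could a leaky muscle hide the miniatures? In muscle 6 they are typically 0.5 to 1 mV, against noise of perhaps 0.1 to 0.2 mV. Losing small events would inflate their mean and lower apparent quantal content, but nothing here suggests such deterioration, and we are already following resting potential and input resistance. At a couple of events per second, one minute gives over a hundred, which fixes the mean to around 5%.

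Octopamine might also act on the muscle itself. A 20% rise in input resistance would enlarge miniature and evoked potentials by similar proportions, so it should largely cancel in the ratio. Because we measure miniatures again after treatment, the same goes for altered receptor sensitivity.

What about a ceiling? At 0.5 mM calcium, I would expect responses of roughly 10 to 30 mV, depending on magnesium, against about 60 mV of driving force. Release has room to rise. Voltage compression is appreciable at the upper end, but your correction addresses it, and any remaining error is more likely to affect the size of a change than its direction.

Rundown over five minutes could oppose an enhancement, but the vehicle group experiences the same delay and solution exchange. If within-junction changes scatter by 15 to 20%, fifteen larvae per group give a standard error on the difference of about 5 to 7 percentage points. We would have a good chance of detecting a 20% effect, with a useful interval if there is none.

So yes, I am happy to take over, and fairly sure the design will answer your question. I will run it as you have described.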